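Cloning a plant's amplified transcripts is meant to reveal which sequence a gene expresses. Yet when duplicated first exons yield two transcripts, one primer can make the rarer form the majority in every replicate, probably because their untranslated leaders amplify differently.

Geneticists locating transposons by PCR meet something similar. Even the two ends of one insertion can return wildly different read counts, probably owing to local sequence, so demanding both discards real insertions. In both cases, further sampling repeats the favouritism. Now, your proposal.

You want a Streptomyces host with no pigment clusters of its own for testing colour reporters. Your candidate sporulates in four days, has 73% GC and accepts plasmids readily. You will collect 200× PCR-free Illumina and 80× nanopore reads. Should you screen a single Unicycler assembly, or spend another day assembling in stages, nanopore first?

Your choice of host rests on finding nothing in a sequence-sensitive sample. Whatever such sampling handles badly looks missing at any depth. Here the Illumina library is probably the selective step, and Unicycler inherits its gaps, using long reads mainly to untangle a short-read graph. You could adopt a host that makes its own pigment.

Take the extra day. At extreme GC, hybrids can omit whole clusters even with deep PCR-free libraries. Laboratories' results are mixed, so test your candidate. Assemble the long reads alone with Canu, polish with Pilon, and align the result to the hybrid at the nucleotide level. Annotate both, then map raw long reads to a relative carrying each unwanted cluster. Call it absent only when the long-read assembly and raw reads agree.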